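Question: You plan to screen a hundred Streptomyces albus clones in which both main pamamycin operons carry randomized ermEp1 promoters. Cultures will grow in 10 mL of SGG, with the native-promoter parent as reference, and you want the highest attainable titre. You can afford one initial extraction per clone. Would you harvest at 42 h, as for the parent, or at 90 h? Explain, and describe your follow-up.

Model answer: A diverse set is to be ranked at a single setting, and one option was tailored to the reference. Such a test confounds merit with closeness to the reference's habits. For example, holding fast-growing, stem-cell-derived lung cells to the timetable of slower primary cells lets them drift, understating their quality.

Here, 42 h captures the parent at its maximum, but would catch a later producer partway up its curve. The best clones could be rejected and never examined again.

There is reason to expect some good clones to run later in this system, though the evidence comes from a few selected strains that may not represent the whole library. Substituting nominally constitutive ermEp1 derivatives can postpone onset from about 12 h to about 24 h, probably because transcription begins later, and production can continue for days.

I would therefore screen at 90 h. Since that will not suit every strain either, I would regrow the leaders and parent in triplicate, sampling every 12 h for at least 96 h to set individual harvests. Finally, I would use reporters to determine each promoter's timing and strength, and single replacements to examine balance between the operons.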